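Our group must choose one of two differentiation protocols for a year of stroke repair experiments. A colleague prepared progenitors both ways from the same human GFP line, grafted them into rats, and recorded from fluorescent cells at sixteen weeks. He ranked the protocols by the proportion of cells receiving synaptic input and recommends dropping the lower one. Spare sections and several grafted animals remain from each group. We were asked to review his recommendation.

Hold the decision until he knows what fraction of the human neurons he could see under each protocol. Reporters can shut down during neuronal differentiation, including those inserted at AAVS1. If shutdown accompanies maturation, the better protocol could rank lower because its most connected neurons have gone dark. The evidence is limited and gives no dependable size for this effect, so it must be measured in these grafts.

1. Verify that nearly all cells from both preparations were fluorescent before surgery, and differentiate sister cultures to watch for fading.

2. Stain the spare sections for STEM121 or human nuclear antigen, together with MAP2 or NeuN. Include SOX2 and DCX to identify immature cells.

3. Mark human neurons with GFP hidden, then reveal it and grade them as bright, dim or negative. Calculate the targetable fraction, f, for each rat. This count matters most. Use unamplified GFP calibrated against live slices, because antibody staining overstates what was visible at the rig.

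4. Compare visibility in mature and immature cells within each protocol, at several ages if available. Poorer visibility among mature cells signals biased sampling.

5. Calculate the overall proportion with input as p = f × v + (1 − f) × u, where v and u apply to visible and invisible neurons. With u unknown, set it to 0 and then 1. Hypothetically, f = 0.6 and v = 0.3 permit 18% to 58%, before sampling error. Overlapping ranges leave the ranking unresolved.

6. In the remaining rats, patch dim and nonfluorescent cells as well as bright ones to estimate u. Fill each with a red dye, note its brightness and whether it lies in the core or among host cells, and confirm human and neuronal identity afterward.

If nearly all neurons are visible in both groups, this objection falls away. Otherwise, his present ranking applies only to GFP-positive cells. Darkness alone does not prove maturity, and spontaneous currents do not show that input comes from the host.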